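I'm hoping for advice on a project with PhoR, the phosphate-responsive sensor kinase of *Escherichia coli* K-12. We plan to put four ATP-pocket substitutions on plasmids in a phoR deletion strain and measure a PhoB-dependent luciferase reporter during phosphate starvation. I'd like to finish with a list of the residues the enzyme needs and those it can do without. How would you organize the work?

Run the reporter, then test every normal-looking variant biochemically. Incubate equal amounts of purified variant, wild type and an inactive control with [γ-32P]ATP, and compare autophosphorylation on replicate gels.

Normal output can conceal a large defect. Plasmid-expressed variants of the *Vibrio harveyi* kinase CqsS can control light production fully despite giving much weaker phosphorylation bands. Whether PhoR behaves that way is an open question, which your paired assays will address.

Describe variants with normal light but faint bands as impaired in vitro, and list no residue as dispensable until its gel result is in.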